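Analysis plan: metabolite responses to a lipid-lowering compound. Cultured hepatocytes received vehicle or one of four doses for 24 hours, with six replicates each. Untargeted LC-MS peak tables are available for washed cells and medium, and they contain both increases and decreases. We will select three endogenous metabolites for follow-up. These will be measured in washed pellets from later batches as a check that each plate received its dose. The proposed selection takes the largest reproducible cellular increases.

Selection by cellular increase would be unsafe if the metabolites were to be added to cultures to reproduce the compound's effect. An active molecule can decline in cells as it is exported, while a large rise may have nothing to do with the phenotype. That purpose would call for an inactive comparator and inspection of raw medium signals for changes in either direction.

Our markers only have to show, in a pellet, that dosing occurred. They need not cause lipid lowering or be specific to it, and a strong cellular rise is convenient to measure. The proposed selection therefore stands.

Intensities will be normalized to protein and log transformed. Each dose will be compared with vehicle, with the false discovery rate controlled at 5%. Significant increases will be ranked by fold change at the working dose, retaining those that rise consistently with dose. Features from the compound or its breakdown products will be removed. The top three will be identified against authentic standards, and their cutoffs will be checked on an independent batch of dosed and undosed plates.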